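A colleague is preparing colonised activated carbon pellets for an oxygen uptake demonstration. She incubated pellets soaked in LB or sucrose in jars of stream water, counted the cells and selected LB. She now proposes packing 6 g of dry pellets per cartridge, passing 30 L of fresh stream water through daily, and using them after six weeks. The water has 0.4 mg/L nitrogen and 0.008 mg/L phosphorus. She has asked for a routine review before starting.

The jars do not justify LB for these cartridges. Sugar-fed cells in a jar stall once its minerals are spent, but a cartridge draws on every litre that passes.

The relevant quantity is concentration × flow × time ÷ dry mass. For eight days, it comes to 16 mg nitrogen and 0.32 mg phosphorus per gram. That covers the approximately 1.2 mg and 0.26 mg needed for 10 mg of substrate carbon. With minerals provided, firmly adsorbed sucrose may build several times as much biofilm as LB.

I recommend shaking each 6 g batch for 24 hours in 300 mL of sterile 0.48 g/L sucrose, verifying the loss of dissolved organic carbon, and rinsing briefly before packing. The demonstration should move to about day eight, since much of the gain will have faded by six weeks.

Support for this comes from a single groundwater. She should therefore repeat her comparison in flowing cartridges, include untreated pellets, and count cells per dry gram after the same sonication.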